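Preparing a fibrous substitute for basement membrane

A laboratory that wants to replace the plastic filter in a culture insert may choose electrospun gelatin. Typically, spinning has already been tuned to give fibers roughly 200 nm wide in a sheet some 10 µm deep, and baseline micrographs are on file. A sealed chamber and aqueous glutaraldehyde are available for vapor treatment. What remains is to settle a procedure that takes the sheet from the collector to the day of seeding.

The decisive choice comes before any gelatin is spun: lay down a thick, disposable bed of polyvinylpyrrolidone (PVP) fibers, and leave it attached throughout crosslinking. The chamber fills with water vapor as well as aldehyde, and gelatin exposed alone, even in a frame, can fuse into a sheet. Gentler treatment costs stability in medium. PVP seems to soak up the water, slumping into a soluble film without engulfing the gelatin, whose fibers remain separate and unthickened.

Begin with 10% w/v PVP of 1.3 MDa in ethanol. Try 10 kV and 5 mL/h at about 20% relative humidity and 30 °C, and collect roughly 175 µm. Deposit the gelatin straight on top, using a calibration of thickness against volume dispensed, and store the bilayer over desiccant.

Next, in a fume hood, expose the whole bilayer in the closed chamber over 25% glutaraldehyde at room temperature. Allow 90 minutes for about a week of culture, and in general use the shortest exposure that lasts as long as you need.

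Secure the bilayer in the insert before it meets water or ethanol, since either removes the support. Face the gelatin toward the cells and keep the brittle backing flat. Soak away the PVP, then give four hours in 2 M glycine to quench aldehyde, two washes in buffered saline, and a final equilibration in medium.

For quality control, examine both sides of an unsoaked piece by electron microscopy and size about 100 gelatin fibers against the baseline. A film on the underside is normal. Test stiffness only on wet, PVP-free membranes, as dry values are far too high.

How much the backing helps has not been established, and its action as a moisture sink is an inference. Check by treating unbacked gelatin of equal area in a chamber of equal volume.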